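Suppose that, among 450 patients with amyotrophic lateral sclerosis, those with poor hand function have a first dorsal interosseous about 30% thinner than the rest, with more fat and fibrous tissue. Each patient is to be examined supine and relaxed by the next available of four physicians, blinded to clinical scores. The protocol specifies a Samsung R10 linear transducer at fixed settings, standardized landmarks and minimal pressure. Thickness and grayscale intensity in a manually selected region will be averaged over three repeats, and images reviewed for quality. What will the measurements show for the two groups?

Let's start with what the beam meets. The first dorsal interosseous is superficial and well resolved by a linear probe. If we take a rough thickness of 10 mm in the better group, we are looking for a 3 mm difference, against measurement errors of perhaps half a millimetre to a millimetre. Fat and fibrous tissue add reflecting interfaces within the muscle, so we also expect more echoes. They alter sound speed slightly, but that changes apparent thickness by a few percent at most.

Now we have four physicians, who may differ in pressure, tilt and placement of the region. Averaging three repeats won't remove an individual's habits. To create or erase the group difference, though, those habits would have to be large and one examiner would have to see mostly one group. Taking the next available physician makes that unlikely, and the landmarks and minimal pressure limit the differences. We mainly get extra scatter, which 450 patients can comfortably absorb.

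We should also ask whether wasting itself distorts brightness. In a thin muscle, a manually drawn region can catch bright fascia, and its depth will differ slightly. But we still have several millimetres of muscle to sample, and image review should catch poor boundaries. Over such a short path, attenuation is unlikely to cancel the added scattering, while fixed settings keep gain from being adjusted to compensate. These effects could nudge the size of the brightness difference, but should not reverse it.

So we should see a clearly thinner and brighter muscle in the group with poor hand function. Mean thickness should be about 30% lower, and mean grayscale intensity higher, with some overlap between individuals. We can't predict the brightness increase as a percentage, because grayscale depends on the machine and its settings and is not proportional to fat or fibrous content.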